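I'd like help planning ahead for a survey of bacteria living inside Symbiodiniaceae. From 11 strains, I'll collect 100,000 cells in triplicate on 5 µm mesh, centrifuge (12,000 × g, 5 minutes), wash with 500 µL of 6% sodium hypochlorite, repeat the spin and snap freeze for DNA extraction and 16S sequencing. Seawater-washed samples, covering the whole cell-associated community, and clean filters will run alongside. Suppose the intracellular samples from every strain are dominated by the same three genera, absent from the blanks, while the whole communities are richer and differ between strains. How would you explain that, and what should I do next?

The best explanation is that these cultures share a small intracellular core, with a more varied, strain-specific community outside. Few bacteria can enter and persist in an algal cell, whereas external communities reflect each culture's exudates and history.

Could the bleach produce that pattern by leaving surface bacteria behind or rupturing the algae? It is unlikely. Hypochlorite at 6% rapidly destroys exposed bacteria and their DNA, while the algae have a tough wall. Patchy removal would tend to leave each strain's abundant surface taxa, so the samples would still differ between strains. Rupturing some algae would mainly lower the yield, with little reason to favour the same three genera in all 11 strains. Their absence from the blanks also argues against reagent contamination.

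Next, check whether the strains share the same sequence variants within those genera. Use genus-specific FISH with confocal stacks to locate and count the bacteria within cells, then isolate them or assemble their genomes to explore what they might exchange with the algae.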